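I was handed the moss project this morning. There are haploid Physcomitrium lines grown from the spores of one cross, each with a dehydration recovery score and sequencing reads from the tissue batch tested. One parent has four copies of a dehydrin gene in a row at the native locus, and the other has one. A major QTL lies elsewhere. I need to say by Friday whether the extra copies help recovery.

I could look up the nearest marker, but that only tells me whose chromosome segment each line received. If the array contracted, some supposed four-copy lines could have one or two, and a benefit could vanish from the scan. I don't know whether it did, so I need everyone's count. I'll divide deduplicated repeat depth by single-copy flank depth for each scored line and plot that by haplotype. Then I'll fit recovery against copies separately for each major-QTL allele, since only one background might respond. If the slopes have wide confidence intervals, Friday's answer is that we can't tell yet.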